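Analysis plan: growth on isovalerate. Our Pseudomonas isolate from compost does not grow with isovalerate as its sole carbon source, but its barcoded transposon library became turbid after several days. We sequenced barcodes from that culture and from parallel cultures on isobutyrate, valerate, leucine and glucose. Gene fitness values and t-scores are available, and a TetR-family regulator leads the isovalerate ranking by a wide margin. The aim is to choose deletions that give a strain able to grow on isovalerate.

We will delete the leading regulator and a second repressor together in the first round, alongside both singles. Against a stalled pool, feeble growth can score enormously, and single insertions cannot reveal a partner's combined effect. The partner will need fitness above 1 and t above 4 on isovalerate, strong enrichment on a related substrate but not glucose, and neighboring genes for complementary catabolic steps. The double proceeds even if neither single grows. Because this strategy has little precedent, replicated growth curves against wild type will decide, with ties going to a single.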